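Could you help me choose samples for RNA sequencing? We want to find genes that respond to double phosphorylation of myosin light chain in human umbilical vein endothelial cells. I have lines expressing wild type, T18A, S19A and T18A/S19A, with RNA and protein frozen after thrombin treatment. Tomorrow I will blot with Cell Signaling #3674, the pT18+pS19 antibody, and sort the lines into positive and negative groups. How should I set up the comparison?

That sorting would probably misplace S19A. On blots, #3674 also binds this mutant when only T18 is phosphorylated, so expect wild type and S19A to be positive, and T18A and T18A/S19A negative. Only wild type can carry both phosphates.

Keep the four genotypes separate, using T18A/S19A as your loss-of-function reference. Before sequencing, probe parallel Phos-tag blots with #3674 and a total light chain antibody to confirm that the S19A signal sits at the one-phosphate position. Clean results from native lysates or immunofluorescence cannot replace this check, because specificity depends on both mutant and assay.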